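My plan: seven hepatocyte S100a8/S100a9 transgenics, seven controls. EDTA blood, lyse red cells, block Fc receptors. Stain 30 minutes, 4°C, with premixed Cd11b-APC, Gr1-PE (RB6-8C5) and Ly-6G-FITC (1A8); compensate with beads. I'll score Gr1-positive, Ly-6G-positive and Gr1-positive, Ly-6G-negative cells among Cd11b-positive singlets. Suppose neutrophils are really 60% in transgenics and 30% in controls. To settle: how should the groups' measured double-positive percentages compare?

I start with what makes an event double-positive: enough PE and FITC antibody must be bound to the same cell to clear both gates. RB6-8C5 and 1A8 both recognise Ly-6G and can compete, so I have to ask whether Gr1 could push real neutrophils into the Ly-6G-negative gate. Compensation beads would not reveal that, because they capture each antibody independently of its antigen.

Blocking would be most severe if Gr1 went on first. Here the antibodies arrive together, and Ly-6G is abundant, so I expect them to share sites. FITC may be noticeably dimmer, especially with a large excess of Gr1, but it must fall close to background before a cell changes category. With antibody in excess, the share of sites should also be similar in both groups. To erase the difference, I would have to lose half the transgenic neutrophils while keeping all the control ones, which seems unlikely. Comparing one sample per genotype with and without Gr1 would confirm that the Ly-6G-positive percentage holds.

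Next I wonder what else could enter the gate. Inflammatory monocytes bind RB6-8C5 through Ly-6C but do not bind 1A8, so they belong in the Gr1-positive, Ly-6G-negative population. Eosinophils have some FITC-channel autofluorescence, but they are too few to mimic a 30-point difference and can be recognised by their high side scatter. Without real neutrophil enrichment, I would see similar double-positive fractions in both groups.

I therefore expect the transgenics to show about twice the double-positive percentage of controls, near 60% versus 30%, taking your true values as fractions of Cd11b-positive singlets. Competition should mainly reduce brightness and leave that comparison intact.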